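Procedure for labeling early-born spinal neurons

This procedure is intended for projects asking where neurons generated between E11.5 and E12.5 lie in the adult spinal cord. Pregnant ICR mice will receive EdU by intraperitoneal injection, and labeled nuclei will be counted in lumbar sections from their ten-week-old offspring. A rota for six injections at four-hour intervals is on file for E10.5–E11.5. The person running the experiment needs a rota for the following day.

1. Write a new rota, with pup survival as the first requirement. Close spacing is tempting because each pulse labels for only a few hours. However, although the filed rota brings more than half of ICR pups to adulthood, frequent dosing at E11.5–E12.5, probably on the same timetable, leaves nearly all stillborn or abandoned.
2. Take noon on plug day as E0.5, so that the injections fall at the intended stage.
3. Give four injections of 15 mg/kg each, six hours apart, for example at noon on E11.5, 18:00, midnight and 06:00. This reduces both EdU exposure and handling, and it yields adults, although the proportion surviving isn't established.
4. Report counts as EdU-labeled neurons, because these pulses may not reach every cell born that day.
5. If the project also needs E10.5–E11.5, use different dams so that none receives both series. Give them six injections of 15 mg/kg, four hours apart, and order enough to absorb the loss of about two pups in five.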